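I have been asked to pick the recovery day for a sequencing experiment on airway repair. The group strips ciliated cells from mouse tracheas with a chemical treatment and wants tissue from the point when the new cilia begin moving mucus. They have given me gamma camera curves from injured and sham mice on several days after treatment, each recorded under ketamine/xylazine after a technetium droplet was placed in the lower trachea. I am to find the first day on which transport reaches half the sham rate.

These curves arise as two forces carry tracer toward the mouth: ciliary beating and exhaled air. Even during quiet anesthetized breathing, a stripped airway can clear at about half the normal rate, and one with immotile cilia at about four fifths. My threshold could therefore be met before any cilia work.

I cannot subtract the earliest day as background, because airflow dominates when cilia fail and adds little when they work. I need new injured and sham mice for each candidate day, measured without breathing.

1. Most importantly, I will euthanize by ketamine/xylazine overdose before giving tracer, leave the airways intact, confirm death and proceed at once, with consistent timing.
2. I will keep each body horizontal at 37°C and place subcutaneous radioactive alignment markers.
3. I will slowly deposit about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the bifurcation.
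4. Within about 30 seconds, I will start a 15-minute recording that excludes the stomach.
5. I will calculate percent cleared as 100 × (1 − remaining counts/initial counts) and fit the early slope, usually over five minutes, confirming that window in shams.
6. For each day, I will report 100 × injured slope/sham slope, using only euthanized animals.

Laboratories disagree about the airflow effect, so I will pilot this first, which also gives me a variance for choosing group sizes. Euthanized shams should stay near their live rate, roughly 10% per minute depending on site, and euthanized mice with known immotile cilia should clear almost nothing. Slow shams would send me looking for cooling, delay or cannula damage.

Only then will I choose the day. Half the sham transport need not mean that half the cilia have recovered, since that proportionality is unestablished, so I will ask for histology too.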